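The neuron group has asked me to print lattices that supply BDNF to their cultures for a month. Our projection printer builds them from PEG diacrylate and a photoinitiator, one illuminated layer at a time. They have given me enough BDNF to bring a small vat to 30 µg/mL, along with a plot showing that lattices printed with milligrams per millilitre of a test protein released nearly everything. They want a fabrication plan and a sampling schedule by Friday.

My first decision is when the BDNF goes in, and it should be after printing. The printer sets resin with radicals, which can leave just a percent or two of a dilute protein detectable in the medium, or less. The likely reason is that they damage or tether a limited mass. Their test protein was abundant enough to conceal this, and I cannot count on carrier albumin for protection.

BDNF is positively charged, so an anionic lattice should take it up and let it go slowly. This is my plan.

1. I will print protein-free resin containing 10% PEG diacrylate (4 kDa) and 5% 3-sulfopropyl acrylate potassium salt (SPAK), retuning exposure and allowing for swelling.
2. I will wash the prints for five days at 37 °C, using 5 mL PBS per 100 µL of gel. Sterilisation and three rinses follow while they are still empty.
3. Each lattice will spend 24 hours at 37 °C in five times its printed gel volume of BDNF at 2 µg/mL. A tube without a lattice will reveal unrelated losses.
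4. I will calculate uptake by subtracting those losses, and the BDNF left in the soak and any rinses, from the starting mass.
5. Lattices then go into 2 mL of serum-containing medium per 100 µL of gel. I will exchange all of it at 2, 4 and 6 hours, daily through day five, and every two to five days afterwards.
6. The fraction released is Σ(concentration × collected volume) divided by uptake. I also need each interval to meet the neurons' requirement, so I will vary the soak for dose and SPAK for duration.
7. I will test late samples on neurons beside matched fresh BDNF and medium from empty lattices.

I cannot promise a month, since that expectation rests on IL-4 in vitro, and thin struts or serum-free medium may change the rate. Our printer could also be gentler than a long UV cure. If they insist on BDNF in the vat, I will first assay it at working concentration after illumination with and without initiator.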